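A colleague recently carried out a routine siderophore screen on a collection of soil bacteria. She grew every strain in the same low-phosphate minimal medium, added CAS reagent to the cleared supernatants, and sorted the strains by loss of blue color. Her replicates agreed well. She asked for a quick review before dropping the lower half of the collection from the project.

The lower half should stay for now. Consistent replicates cannot reveal whether the medium's one carbon source has held back a capable strain. Succinate nearly silences some good producers, glucose does the same to others, and there is no established recipe that suits them all.

She should repeat the screen with each strain growing separately on both substrates, ideally with another such as benzoate, and collect supernatant after 3, 5 and 9 days.

Her phosphate level also deserves a check, as a tenfold cut can depress titers nearly threefold. Several strains should be grown at about 70 mM and at one-tenth strength, with growth and final pH recorded. Should full strength perform better, a fivefold water dilution of samples and medium blank allows it to be assayed. Low phosphate remains useful when dilution makes weak producers undetectable.

For each culture, she should express the absorbance drop at 630 nm as a fraction of the blank, calibrate against desferrioxamine B in equally diluted medium, and apply the dilution factor. The revised order should use every strain's top titer and disregard small gaps.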